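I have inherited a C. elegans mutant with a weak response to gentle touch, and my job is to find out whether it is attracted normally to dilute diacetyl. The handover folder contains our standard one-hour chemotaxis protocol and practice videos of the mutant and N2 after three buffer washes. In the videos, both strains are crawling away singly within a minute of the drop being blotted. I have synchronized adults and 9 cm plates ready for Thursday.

Before adopting the protocol, I want to know whether both strains get the same time with the odor. Washed mec-4 worms stay clumped for about 15 minutes, so adding odorant immediately gives wild type a head start. With a strain like that, I would let everything disperse, add odorant, and add azide five minutes later.

The videos settle this for my mutant. It has been through the wash and separates as promptly as N2. There is no late start to correct, so I will use the standard protocol.

1. I will mark a central origin and two opposite, equidistant spots on unseeded plates, and let the plates reach 20°C.
2. Shortly before loading, I will put 1 µL of 1 M sodium azide on each spot.
3. I will wash both strains three times, just as in the videos, place them at the origin and blot away the liquid.
4. Straight away, I will add 1 µL of diluted diacetyl to one spot and 1 µL of solvent to the other, then close the lid.
5. After one hour, I will count the worms in equal areas around the two spots, along with those elsewhere.
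6. I will calculate (odor − control) / (odor + control) and note what fraction of the population was trapped, because an index resting on a handful of animals tells me little.

I will run several dilutions, with the strains side by side, and repeat on separate days. Each plate counts as one replicate. Plates with solvent on both spots should come out near zero, and if they do not, I will look for a side bias before interpreting anything.

I will see the worms anyway as I blot them, so I would notice if Thursday's batch behaved differently. The protocol can go ahead as written.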